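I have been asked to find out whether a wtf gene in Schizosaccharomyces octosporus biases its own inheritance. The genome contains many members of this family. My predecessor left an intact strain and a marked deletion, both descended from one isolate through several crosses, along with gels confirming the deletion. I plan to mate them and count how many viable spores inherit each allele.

Those gels cover one locus, and the pedigree cannot vouch for the rest. In S. pombe, a paralog can pick up driver sequence during an ordinary cross, apparently by gene conversion, and become an antidote that pulls transmission toward 50%. Direct evidence is thin and I have no frequency for either species, so I need to check my own strains.

First I will rank the other wtf proteins by similarity to my gene's predicted poison. Close paralogs that encode only an antidote go on top, including imperfect matches. Then I will amplify these and the target locus from both strains I am actually mating, using primers in unique flanking DNA, and Sanger-sequence them end to end. Band sizes would miss substitutions.

I will align each allele with its reference, the other parent's copy and the driver, looking for copied tracts, especially in the last exon, and for changed repeat counts or C-terminal residues. If one looks suspicious, I will delete it in both parents and compare crosses with and without it, since resemblance alone does not prove suppression.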